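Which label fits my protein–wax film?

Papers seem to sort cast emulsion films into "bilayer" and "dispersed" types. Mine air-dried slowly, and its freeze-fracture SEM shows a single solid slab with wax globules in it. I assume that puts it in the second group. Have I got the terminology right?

Best answer: There is a third possibility, a partly stratified film, with globules inside and wax enriched at the faces. Because SEM mostly picks up a fracture's bumps and hollows, that can look just like your slab. To distinguish them, remake the film using Sudan III-stained wax and examine slices optically against a no-wax blank. Check top and bottom by SEM too, as even the underside can collect wax. Dyed borders indicate stratification, whereas dye throughout, with matching surface findings, justifies "dispersed". The evidence for overlooked layers is modest, so test before choosing either label.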